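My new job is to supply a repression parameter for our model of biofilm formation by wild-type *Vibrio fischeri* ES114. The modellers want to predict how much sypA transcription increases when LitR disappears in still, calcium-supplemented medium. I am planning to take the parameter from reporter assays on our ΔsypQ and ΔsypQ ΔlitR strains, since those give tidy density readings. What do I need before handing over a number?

The model describes cells that make polysaccharide, and neither of my strains does. That matters here: litR loss about doubles the reporter signal in ΔsypQ cells but barely lifts it in intact ones. I could end up building twofold repression into every prediction when the intact measurement suggests almost none.

So I need wild type and ΔlitR growing alongside my pair, under the modelled conditions, in biological replicates. I will include films and clumps and work out a mutant-to-control ratio for each background. Close agreement would let me keep the tidy strains.

If they disagree, the modellers get both numbers for now. I cannot simply take the intact one, because sticky cells might be hiding activity from the assay. I will try harvesting everything from all four strains, walls included, then lyse mechanically, confirm breakage and divide by total protein.

Should the ratios converge, the whole-culture value becomes the parameter. Should they remain apart with recovery, lysis and normalisation checked, I will hand over the intact ratio.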